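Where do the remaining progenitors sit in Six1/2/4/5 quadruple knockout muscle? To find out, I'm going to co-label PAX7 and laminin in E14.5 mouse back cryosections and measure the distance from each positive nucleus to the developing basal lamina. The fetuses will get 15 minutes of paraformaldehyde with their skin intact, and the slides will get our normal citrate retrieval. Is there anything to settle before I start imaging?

Settle whether you can see the cells you want to map. Citrate that works in littermates can leave PAX7+ nuclei dark in this knockout, whereas cold acetone reveals them. An apparently vacant stretch of lamina could therefore be occupied.

Prepare mutants and controls alike, down to the skin. Take three adjacent sections and give one citrate, one acetone (10 minutes at −20°C, then 10 minutes drying in air), and one both. Block with 0.5% Triton and 5% horse serum, and run matching no-primary slides. Look for added antibody-dependent nuclear signal, and check that the laminin outline stays measurable.

Is acetone sure to work? No. Its support amounts to anecdote, and it may add nothing if you skin the fetuses. It also cannot restore the many progenitors this mutant really loses to premature differentiation. The step costs only 20 minutes, however.

Map both genotypes with an acetone condition if it reveals more cells, and with citrate if it doesn't. Mark a region as vacant only once an independent progenitor marker supports that.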